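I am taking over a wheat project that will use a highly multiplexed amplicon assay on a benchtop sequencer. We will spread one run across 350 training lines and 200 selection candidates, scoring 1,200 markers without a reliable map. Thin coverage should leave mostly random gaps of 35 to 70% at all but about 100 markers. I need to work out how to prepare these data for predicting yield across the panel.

The usual course would be to discard patchy markers, or to impute them only if masked calls came back accurately. Both choices can cost prediction accuracy. Keeping the patchy markers nearly always beats cutting down to a hundred, unless those few already saturate the genome. And in cereal panels like this, multivariate imputation has its greatest advantage over means when missingness is heavy and recovery is at its worst. Means would do if no marker lacked more than about 20%, but ours will be far beyond that.

I will first set the cutoff at about 70% missing per marker. I can put training lines and candidates in one matrix, which is workable although not shown to be better than treating them separately. Yield records stay out of it.

Next I will put marker means in the gaps as starting values and sort the markers from fewest gaps to most. For each in turn, I will train a random forest regression of 100 trees on the lines with observed calls, using all other markers as inputs. The average across trees replaces that marker's missing entries, and I will leave it fractional.

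At the end of each sweep I will calculate sum((new − old)²)/sum(new²), where old and new are the matrices before and after the sweep. The first time this increases, I will take the earlier matrix. If it never increases, I will finish at ten sweeps.

This needs hours to days of processor time, so I should book it now. Expectation maximization is my fallback for a tight deadline, since it is much quicker and usually predicts about as well.

The filled values should not be passed around as verified genotypes. For ranking the candidates, though, I will use the forest matrix even if its masked-call R² is dismal.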